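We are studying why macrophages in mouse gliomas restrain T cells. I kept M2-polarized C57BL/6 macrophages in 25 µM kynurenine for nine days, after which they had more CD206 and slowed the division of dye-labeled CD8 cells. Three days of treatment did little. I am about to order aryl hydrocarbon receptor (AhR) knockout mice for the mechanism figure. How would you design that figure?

Hold the order until you know which molecule is active. Nine days lets macrophages turn kynurenine into quinolinate, the likelier mediator, and deleting AhR would not test that.

Build the figure around six groups: vehicle, kynurenine and equimolar quinolinate, each with or without UPF648, which inhibits kynurenine 3-monooxygenase. Read CD206 on days 6 and 9, and measure quinolinate in cells and medium by mass spectrometry to verify the block. If conversion matters, quinolinate will act earlier and keep working under the inhibitor, while kynurenine will lose its effect. That rescue also argues against simple drug toxicity. Kynureninase knockout provides a genetic check.

Carry the same groups into your CD8 assay, starting near five T cells per macrophage and adjusting until controls barely suppress.

Next, test the proposed route, in which released quinolinate activates NMDA receptors, Foxo1 is phosphorylated and lost, and PPARγ is freed to raise CD206. Include receptor knockdown, since current support is mostly pharmacological. AhR could still contribute, and the mice become more worthwhile if kynurenine works despite a verified block.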